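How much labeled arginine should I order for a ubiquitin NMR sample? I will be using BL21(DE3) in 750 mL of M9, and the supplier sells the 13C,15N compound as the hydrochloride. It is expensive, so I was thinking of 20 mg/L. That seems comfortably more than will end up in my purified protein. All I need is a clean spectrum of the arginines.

Order enough for 80–120 mg/L of free arginine. At 100 mg/L, your culture needs 100 × 0.75 × 1.2 = 90 mg of hydrochloride, plus about 15 mg for testing.

Counting the arginine in your product misleads you here. Incorporation stays low until about 40 mg/L and then rises sharply, so 20 mg/L would give weak signals. The cells may divert arginine elsewhere, or may use a small dose up during growth, but neither explanation is established. If the price is too high, first try less culture at the same concentration, and expect less protein.

Not every lab gets the same results, so test 25 mL cultures at 0, 40, 80 and 120 mg/L. One workable schedule is to add label at an OD600 of 0.6, wait 30 minutes, and induce with 1 mM IPTG for three hours. Measure labeled arginine peptides by mass spectrometry against the zero-dose sample, remembering that 15N in the medium reduces the shift. Then scale up at the lowest dose that labels well enough.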